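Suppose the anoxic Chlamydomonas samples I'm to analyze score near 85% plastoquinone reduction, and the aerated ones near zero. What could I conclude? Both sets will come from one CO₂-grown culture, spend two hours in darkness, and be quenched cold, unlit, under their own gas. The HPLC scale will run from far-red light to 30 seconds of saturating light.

Air reaching the anoxic cells at harvest would be the common worry, but they stay under their gas until quenched.

I do notice a long treatment being judged against a short reference. That misleads when the extra time lets reserve material respond too. In illuminated Chlamydomonas, five minutes can reduce about two-thirds of all plastoquinone against the reference's half, probably by exchange with stores.

But that overshoot comes with sustained light, and my cells get none. Two-hour dark incubations are themselves the independent checks on this scale: aeration lands near the oxidized reference, and anoxia slightly below the reduced one. The supposed scores fit both.

I'd normalize as usual and conclude that the photoactive pool is largely reduced in dark anoxia and essentially oxidized with aeration.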